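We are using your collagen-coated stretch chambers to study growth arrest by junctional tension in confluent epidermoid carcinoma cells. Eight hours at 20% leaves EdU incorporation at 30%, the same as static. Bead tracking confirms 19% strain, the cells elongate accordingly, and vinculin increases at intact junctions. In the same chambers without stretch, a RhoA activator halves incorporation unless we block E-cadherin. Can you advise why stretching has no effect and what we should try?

The most likely explanation is that stretch also delivers an opposing growth signal. Your controls show that strain reaches the cells, junctions respond and an E-cadherin-dependent brake exists. However, substrate strain also loads integrins and can activate FAK, even with almost no visible focal adhesions, masking that brake.

We suggest comparing stretched and static chambers, each with vehicle or the FAK inhibitor PF-573228 from two hours before stretch until fixation. Masking may not occur in every line, so check that stretch raises FAK pTyr925 in the basal plane. Start at 10 µM and titrate to the lowest dose that prevents this rise while preserving attachment and measurable EdU. If stretch now lowers EdU, test junction dependence with your E-cadherin block under the same inhibition, and confirm with a second way of blocking FAK.

Otherwise, consider timing, since cells already in S phase keep incorporating EdU. Compare 8, 16 and 24 hours with matched static chambers, adding 10 µM EdU for only the final hour, with strain maintained. You can also try 10% strain alongside 20%.

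Junctional tension may also relax during a held stretch, even while vinculin remains. Compare junctional vinculin and phosphorylated myosin light chain at one hour and at the endpoint against RhoA-treated cells. If they fade, try stepwise increases or cyclic stretch near 0.1 Hz.

Co-staining the time course for phospho-Rb and YAP should help separate these. An early fall in phospho-Rb indicates arrest is under way, while increased nuclear YAP suggests competing signals. If EdU remains unchanged, try reduced serum, or an E-cadherin-Fc coating to load cadherins with less integrin engagement.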